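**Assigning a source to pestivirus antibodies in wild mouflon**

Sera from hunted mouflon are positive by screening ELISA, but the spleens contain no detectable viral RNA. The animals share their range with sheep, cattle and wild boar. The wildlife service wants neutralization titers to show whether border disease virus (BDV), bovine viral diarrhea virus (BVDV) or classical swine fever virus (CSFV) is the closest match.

Test against CSFV genotypes 1 and 2 from the outset, alongside BDV, BVDV and ideally the CSFV-related ovine pestivirus. Sheep antibodies to that virus can largely miss genotype 1 while strongly neutralizing genotype 2, so using Alfort/187 alone can produce a false BDV assignment.

Add Diepholz and Catalonia01, read endpoints, and keep the best titer per species. A genotype 2 lead of fourfold or more over BDV and BVDV suggests a CSFV-related virus and needs referral to the veterinary authority to exclude CSFV. Applying this to mouflon is an extrapolation, so seek sequence confirmation.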